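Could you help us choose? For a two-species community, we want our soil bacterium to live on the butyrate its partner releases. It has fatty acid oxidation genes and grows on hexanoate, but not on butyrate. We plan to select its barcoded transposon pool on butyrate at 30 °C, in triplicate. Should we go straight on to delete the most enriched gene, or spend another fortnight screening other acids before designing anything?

Spend the fortnight. You will be ranking competitors in a contest where nearly all of them stand still. In any such contest, a slight advance earns a huge share of the total, so the ranking says little about absolute performance. And if each competitor carries one change, nothing reveals what two would do.

Here the motionless majority is every mutant that, like the parent, cannot use butyrate. The winner might barely grow alone, and you could blame its failure in the community on its partner. Meanwhile you might discard a modestly enriched repressor that it needs, perhaps because the two control different stretches of the pathway.

A huge score doesn't show that one deletion will suffice, and a second can matter even if it does nothing alone. The evidence is only one gene pair, but it justifies two extra strains. Screen valerate, hexanoate and a glucose control alongside butyrate. List regulators with butyrate fitness above 1 and a t-score above 4. Favour those that score strongly on a related acid but not on glucose, and that sit beside catabolic genes with negative scores. Then build in-frame deletions of the top repressor, the best partner and both, all at once. Compare them with the wild type on each acid, and keep a single if it matches the double.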